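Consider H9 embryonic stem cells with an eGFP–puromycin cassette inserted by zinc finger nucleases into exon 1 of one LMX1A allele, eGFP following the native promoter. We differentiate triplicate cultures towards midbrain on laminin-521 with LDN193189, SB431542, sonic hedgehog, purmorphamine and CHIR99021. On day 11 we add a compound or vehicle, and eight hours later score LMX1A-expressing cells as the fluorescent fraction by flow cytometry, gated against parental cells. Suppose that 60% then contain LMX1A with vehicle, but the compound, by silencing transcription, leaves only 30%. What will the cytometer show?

Your readout depends on fluorescence disappearing when LMX1A does, so it helps to ask what each component does to that link. Laminin and the patterning factors determine which cells switch the locus on, but they are shared by both arms, as are the vehicle and dissociation. The insertion probably disrupts one LMX1A allele, and the selection cassette could affect local expression. Either might shift the baseline somewhat, but neither should conceal a halving. Parental cells set the autofluorescence threshold, and compound-treated parental cells would reveal any fluorescence from the compound itself.

The eGFP does something more consequential, because it preserves a record of earlier transcription. It shares the LMX1A promoter but not the native protein's degradation. Ordinary eGFP has a half-life of roughly a day, so even if its synthesis stopped immediately, about 80% would remain after eight hours. Translation of existing messenger RNA would leave more, and a cell division would only halve the signal. Meanwhile, on your premise, native LMX1A has turned over quickly enough to vanish from half the cells that had it. For a cell ten times brighter than the gate to become negative in that time, eGFP would need a half-life below about two and a half hours. Only cells already close to the threshold will cross it.

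The cytometer should therefore show about 60% fluorescent cells in both arms, perhaps with a slightly lower fraction and modest dimming after treatment. It will not show the fall to 30%, and the compound will look misleadingly inactive. To capture the eight-hour effect, fix and stain for LMX1A protein, and measure nascent LMX1A transcripts to confirm silencing. You should find that roughly 30% of treated cells are eGFP-positive but LMX1A-negative. Using this reporter alone would probably require several days of sustained silencing.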